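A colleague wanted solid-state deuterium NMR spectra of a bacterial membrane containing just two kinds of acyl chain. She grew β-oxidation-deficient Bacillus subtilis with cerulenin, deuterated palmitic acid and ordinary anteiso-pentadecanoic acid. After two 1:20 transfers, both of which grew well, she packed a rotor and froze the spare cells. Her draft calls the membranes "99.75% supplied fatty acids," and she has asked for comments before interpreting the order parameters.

The percentage should come out of the draft. It follows from (1/20)², which counts only chains inherited from the starter culture. Actual replacement can be much slower, possibly because some synthesis continues while cells adapt, though that explanation is untested. Her spectra cannot settle the matter, since unlabeled native chains give essentially no deuterium signal yet affect how their labeled neighbors pack.

She should convert lipids from the spare cells to methyl esters and quantify them by GC/MS, looking for iso-branched chains and anteiso-17:0. Without that analysis, she can report only two passages and an unknown native content.

For a repeat, she should allow five to eight transfers and run GC/MS on every one, packing the rotor once native chains are below a limit chosen beforehand. That allowance is thinly supported and may differ in her medium. Each transfer also needs a companion flask with cerulenin and no fatty acids. Growth there means the inhibitor has failed, although a clear flask cannot rule out a little synthesis.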